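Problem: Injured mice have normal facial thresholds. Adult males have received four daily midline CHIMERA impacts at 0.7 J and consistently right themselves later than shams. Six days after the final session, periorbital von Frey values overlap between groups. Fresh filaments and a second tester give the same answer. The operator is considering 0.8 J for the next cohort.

Check placement before raising the energy. Impacts over bregma can produce clear allodynia, while identical impacts about 5 mm forward leave thresholds near sham. Both delay righting similarly, so slow recovery does not validate a headache model. Ink the piston, inspect the mark, and use external landmarks to center contact over bregma. Rerun at 0.7 J with shams, your previous position and a bregma group as the positive control. Evidence for this pattern is limited, so compare the two positions directly on your rig, with a confidence interval.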